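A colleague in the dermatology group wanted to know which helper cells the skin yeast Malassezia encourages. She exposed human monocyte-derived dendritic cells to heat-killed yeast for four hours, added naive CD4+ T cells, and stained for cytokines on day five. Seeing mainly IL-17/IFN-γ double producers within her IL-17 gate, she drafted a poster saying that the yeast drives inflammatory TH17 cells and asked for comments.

The natural first check is to add donors, but every donor would go through the same four-hour exposure and carry the same bias. After dectin-1 engagement, dendritic cells need many hours to activate TGF-β, which restrains IFN-γ in developing TH17 cells. An early start can make double producers the majority where they would otherwise be a minority.

Her next blood samples are better spent on timing. She should split each into unstimulated, four-hour and 48-hour priming groups, then run the usual five-day co-culture at 1:1 and restimulate. A duplicate four-hour group should receive active TGF-β1 at 20 ng/ml. She should report the share of IL-17+ cells making IFN-γ beside overall IL-17+ frequency. A sharp fall in that share with both the longer wait and the supplement would overturn her headline.

Malassezia also engages other receptors, so 48 hours is only a starting point, to be checked by sampling active TGF-β over time with reporter cells. Meanwhile, the poster should limit its claim to dendritic cells primed for four hours.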